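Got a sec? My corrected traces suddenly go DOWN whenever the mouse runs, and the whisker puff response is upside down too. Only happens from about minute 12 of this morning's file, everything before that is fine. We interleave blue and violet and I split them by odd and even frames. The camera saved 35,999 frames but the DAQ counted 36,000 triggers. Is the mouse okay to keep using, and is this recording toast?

Your mouse is almost certainly fine to keep using, and the recording should be recoverable. It looks like one frame was dropped around minute 12, which swapped the odd and even channels from then on. You're now correcting violet with blue, so real responses come out upside down.

To confirm, plot the mean raw intensity of odd and even frames separately. They should trade places at the drop, and the camera timestamps may show a double-length gap there. If the brightnesses are too similar, use the whisker response, which is much stronger in blue.

On a copy of the file, insert one placeholder frame at that point, interpolated from the neighboring frames of the missing color. That restores both the channel order and the DAQ alignment, whereas just swapping labels leaves your timing one frame off. Then split again and redo the baselines and correction from scratch, because the old fit used mixed channels. Check that the puff response is positive on both sides of the repair, and exclude any trial spanning it. If you can't pin down the exact frame, discard a few seconds around it and realign the remainder.

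For future sessions, save hardware frame counters, record the LED states on the DAQ, and assign colors from those. If drops recur, increase the camera buffer and write to a local SSD.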